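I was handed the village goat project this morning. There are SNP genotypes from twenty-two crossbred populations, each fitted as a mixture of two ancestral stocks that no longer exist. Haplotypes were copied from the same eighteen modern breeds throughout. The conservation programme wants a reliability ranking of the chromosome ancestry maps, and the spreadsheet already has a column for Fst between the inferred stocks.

Sorting on that column would be quick, but it could be nearly unrelated to accuracy. The model knows these stocks only through modern breeds. If each breed is equally close to both, their divergence is hidden from it.

What I need is Rst. I'll rebuild the stocks from the most probable segment assignments, omitting fits with hardly any minor ancestry. For each breed, I'll get its Fst to either stock, A and B, using Weir–Cockerham with per-site counts and a ratio of sums. Averaging (A − B)² / [0.5 × (A + B)] over the eighteen breeds gives Rst. The panels are shared, so ranking is fair, although there is no pass mark.

I'll put expected accuracy beside it. If both are low, we probably need better donors. Poor accuracy despite high Rst would suggest old crossing or very little minor ancestry.

Rst is a modest guide, and its support comes from limited human data. I'll simulate goat crosses, withhold the parent breeds, and see whether low values pick out the overconfident maps.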